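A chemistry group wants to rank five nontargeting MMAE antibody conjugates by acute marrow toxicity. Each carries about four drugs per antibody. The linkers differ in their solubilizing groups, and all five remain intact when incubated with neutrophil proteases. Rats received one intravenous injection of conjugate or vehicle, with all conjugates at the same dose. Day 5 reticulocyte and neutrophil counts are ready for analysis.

Marrow loss can be provisionally split into an early part that tracks hydrophobicity and a cumulative part linked to cleavage by neutrophil proteases. Testing for the second calls for four weekly doses and counts on days 22 to 29, since one dose can miss it.

All five linkers resist those proteases, so that part drops out of the comparison. What remains is the early injury, which day 5 captures. Therefore, calculate fractional loss for each cell type as 1 − (treated mean / vehicle mean), attach confidence intervals, and rank the conjugates from the existing counts.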